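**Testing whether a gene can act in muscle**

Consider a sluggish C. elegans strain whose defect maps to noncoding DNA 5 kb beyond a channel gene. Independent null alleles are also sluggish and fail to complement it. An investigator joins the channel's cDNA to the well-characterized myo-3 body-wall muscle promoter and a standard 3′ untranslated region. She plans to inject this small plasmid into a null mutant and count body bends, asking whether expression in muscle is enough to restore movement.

Rescue occurs when a transgene supplies enough product in the right cells. When expression depends on the gene's own control sequences, a variant outside the gene warns that other elements may lie far away, and overlapping clones with long flanks are the sensible start. Here, however, the myo-3 promoter drives expression, so the native enhancers are not needed. The small plasmid is appropriate. Inject it with a fluorescent marker and compare at least three independent lines with marker-only controls. Restored movement would show that muscle expression is sufficient.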